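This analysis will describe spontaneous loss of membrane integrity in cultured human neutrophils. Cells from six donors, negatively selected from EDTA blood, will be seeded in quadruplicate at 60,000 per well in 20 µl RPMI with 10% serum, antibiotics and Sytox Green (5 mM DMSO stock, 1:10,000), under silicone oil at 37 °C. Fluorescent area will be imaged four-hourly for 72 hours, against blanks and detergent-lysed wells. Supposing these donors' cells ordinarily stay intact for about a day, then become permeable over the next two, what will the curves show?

I start with what the cells are exposed to: 5 mM diluted 1:10,000 gives 0.5 µM Sytox Green and 0.01% DMSO. Could three days of that hasten death? It would need to shift survival by many hours to change these curves. The dye is largely excluded until the membrane fails, the solvent is negligible, and brief imaging every four hours delivers little light to cells that contain almost no dye. I don't expect a meaningful effect.

Next I wonder about keeping three million cells per millilitre in such a small volume. The oil limits evaporation while letting oxygen and carbon dioxide through, and resting neutrophils have modest metabolic needs. Exhaustion severe enough to cause an early wave of death seems unlikely.

Finally, fluorescent area isn't exactly a cell count. Condensed apoptotic nuclei can look smaller than detergent-treated ones, while released DNA can spread or fade. That could alter the final height or soften the late rise, but it is unlikely to hide a transition involving most of the cells.

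So I expect curves that stay near the blanks for roughly the first 24 hours, apart from a few cells damaged during isolation, then rise through 24 to 72 hours and begin to level off. They should approach the detergent reference without necessarily matching it, with some variation in timing between donors. They will fairly describe spontaneous membrane failure, which comes later than the onset of apoptosis.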